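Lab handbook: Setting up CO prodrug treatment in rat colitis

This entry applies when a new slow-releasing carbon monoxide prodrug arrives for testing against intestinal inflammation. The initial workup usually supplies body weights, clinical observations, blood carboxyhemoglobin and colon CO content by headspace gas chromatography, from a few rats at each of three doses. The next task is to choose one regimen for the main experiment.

1. Retain every tolerated dose, even if colon CO is unchanged. The assay includes the tissue's own CO, whose variation can mask an active dose. Demanding a rise can discard useful doses or encourage overdosing.
2. Pilot those doses in rats with colitis, using a preselected outcome such as blinded disease score. Response must decide, and carboxyhemoglobin is a poor substitute for it.
3. Give each dose a matched CO-depleted control, because the rest of the molecule may affect inflammation.
4. Run schedules together at equal weekly totals, so that frequency is not confused with amount.
5. Advance the lowest tolerated dose whose benefit reaches a preset size and whose 95% confidence interval excludes no effect. Confirm with histology, which checks the scores independently.
6. Report colon CO descriptively. Before interpreting a null, calculate rats per group as 16×(SD/difference)². A rise of half an SD needs about 64.

This reasoning comes from limited work in mice, and doses may not transfer. Measure your own colon baseline, and select on tissue CO only after showing that it tracks benefit.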